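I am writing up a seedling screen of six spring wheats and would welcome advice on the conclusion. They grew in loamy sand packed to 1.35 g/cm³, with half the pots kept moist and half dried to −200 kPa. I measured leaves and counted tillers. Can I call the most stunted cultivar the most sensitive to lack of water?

Your screen may mainly rank sensitivity to root impedance. That much drying can harden even loose loamy sand from about 0.3 to 1 MPa, and 0.75 MPa stunts amply watered wheat.

Measure penetrometer resistance in both treatments. Then grow the cultivars in wet sand columns, surface-loaded to about 0.75 MPa or left unloaded, and compare stressed-to-control leaf length ratios with those from your pots. Matching responses support impedance. Meanwhile, write that the cultivar is sensitive to moderate soil drying, possibly through hardening, and that sensitivity to water shortage remains unproven.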